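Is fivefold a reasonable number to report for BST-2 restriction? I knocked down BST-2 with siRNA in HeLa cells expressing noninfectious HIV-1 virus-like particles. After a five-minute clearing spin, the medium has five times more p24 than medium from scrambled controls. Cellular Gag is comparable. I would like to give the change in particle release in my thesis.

Compare pelleted p24 first, and regard fivefold as a likely minimum. Your scrambled controls tether particles, so their medium may contain mainly non-pelletable p24, which the ELISA still counts. An apparent five- to eightfold effect can be roughly twenty- to fortyfold for particles.

This isn't seen in every lab, so test your samples. Centrifuge equal volumes at 23,000 g for three hours, check that pellet and supernatant amounts total the input, and report the knockdown-to-control pellet ratio relative to cellular Gag. Without that spin, call your result a change in supernatant antigen.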